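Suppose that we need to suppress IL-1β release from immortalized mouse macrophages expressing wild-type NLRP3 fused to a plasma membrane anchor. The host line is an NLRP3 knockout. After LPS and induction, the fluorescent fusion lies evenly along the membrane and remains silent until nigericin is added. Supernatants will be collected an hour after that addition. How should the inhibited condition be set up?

Endogenous NLRP3 might ordinarily confuse the result, but this host has none. The localization tag calls for more thought, since an attachment that crowds a protein can undermine drugs that stabilize its resting structure. When a scaffold clusters NLRP3 enough to activate it unaided, MCC950 can fail, probably because the closed NACHT conformation is loosened. Continued release may then be mistaken for signalling that bypasses NACHT.

This requires a tag that drives activating clusters. Our fusion is evenly spread and waits for nigericin, so the anchor merely sets its location. Tethered constructs that still need a trigger remain sensitive in these cells.

We therefore use MCC950 in the ordinary way. Add 10 µM drug or matched vehicle 30 minutes before LPS and inducer, keep it present during nigericin treatment, and report IL-1β as 100 × treated/vehicle.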